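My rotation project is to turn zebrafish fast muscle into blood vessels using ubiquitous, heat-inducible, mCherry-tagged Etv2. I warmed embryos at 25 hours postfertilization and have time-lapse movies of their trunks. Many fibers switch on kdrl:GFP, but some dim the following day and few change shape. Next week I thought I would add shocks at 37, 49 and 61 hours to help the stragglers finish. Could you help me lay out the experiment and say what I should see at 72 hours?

Expect those four shocks to leave essentially no ectopic GFP, while your original single shock should leave plenty. Embryos normally use Etv2 only briefly, and supplying it again and again can remove even the signal from a gene it directly activates. Keep one pulse as your working protocol.

First, look up the normal expression of etv2. Its rise at specification and subsequent decline are the pattern to imitate.

Second, give separate groups one 30-minute shock at 38.5°C at 22, 25, 30 or 37 hours. Competence ends at around 30 hours, so your proposed additions could cause damage without enlisting fresh fibers.

Third, follow mCherry and GFP hourly. The tagged protein should peak near three hours and fade near eight, as GFP emerges. That disappearance is no reason to reheat. The transcript persists beyond 12 hours, so your schedule would allow little respite.

Fourth, make the decisive comparison of one, two and four shocks, all beginning at 25 hours and imaged at 72. Pair each group with equally warmed siblings lacking the Etv2 transgene. My prediction rests on qualitative evidence at one spacing, so it deserves this check.

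Fifth, record native vessel brightness and cardiac edema. Four shocks will probably dim the intersomitic vessels and cause edema only in carriers, and even one may kill sprouts. Your stragglers could be dying, reverting or delayed. Track them individually, stain some embryos for apoptosis, and reimage others after longer recovery.

Sixth, establish true conversion with a muscle lineage label and a circulating tracer. Only a few percent of all fibers are likely to enter functioning vessels, and they need VEGF signaling to survive and mature.

Finally, any follow-up in human cultures should include several days of unbroken induction, with and without withdrawal, scored for early and mature markers. Those cells can convert with ETV2 still present.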